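When can a convenient measurement replace the one that matters? Immunologists may rank donors' B cells by how strongly the cytokine IL-13 activates an early messenger, STAT6. Yet a truncated receptor, abundant in some donors, fires that messenger while damping later responses. Poor responders can therefore rank near the top.

Diagnostic laboratories may judge respiratory complex IV by one of its subunits. In cells with defective mitochondrial ribosomes, that subunit can persist, possibly because it is long-lived and needs little replacement, while the enzyme's activity declines. The mechanisms differ, but each marker can remain healthy through the very failure it is supposed to reveal.

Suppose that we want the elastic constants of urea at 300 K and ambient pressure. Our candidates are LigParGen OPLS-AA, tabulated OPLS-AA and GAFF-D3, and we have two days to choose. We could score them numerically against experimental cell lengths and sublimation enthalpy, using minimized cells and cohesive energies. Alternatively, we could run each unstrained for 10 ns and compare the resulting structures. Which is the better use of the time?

Minimization resembles the early messenger, since it reports before the real challenge arrives. Cohesive energy resembles the single subunit, since it is one property that can outlast the whole. Scoring by these could admit a model with no stable lattice, whose stiffness we would then attribute to crystalline urea.

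The second route is better. Despite their shared name, the two OPLS-AA candidates are effectively different force fields. The tabulated one preserves urea's packing. LigParGen produces a dense amorphous solid, probably because its calculated charges are much stronger, while doing acceptably on both scores.

Use about 5 × 5 × 5 cells at constant temperature and pressure, with each axis scaling independently. Discard models that lose order or whose equivalent axes split persistently. Tolerate modest excess density, which even the good models show, and compare energies only among the survivors.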